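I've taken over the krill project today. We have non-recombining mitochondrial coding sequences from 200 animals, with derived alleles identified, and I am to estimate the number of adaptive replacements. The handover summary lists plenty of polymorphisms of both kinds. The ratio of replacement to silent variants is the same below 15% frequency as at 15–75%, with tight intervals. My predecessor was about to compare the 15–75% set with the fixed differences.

Is there any reason to change that plan? With complete linkage, I'd worry about sweeps fixing weakly deleterious mutations. When that happens often, the variants above 75% record the loosened constraint, and leaving them out pushes the adaptive count upward.

But that requires a supply of weakly deleterious variants. They would pile up at low frequency and make the rare class richer in replacements than the middle class. Here the two ratios match, and the intervals are narrow enough for me to believe it. There is no appreciable pool of harmful passengers for a sweep to carry, so I have no reason to widen the window. Doing so could even bring in beneficial variants nearing fixation and pull the estimate down.

I'll stay with 15–75%. I'll count replacement and silent polymorphisms there as PA and PS, count the corresponding fixed differences as kA and kS, and calculate a = kA − kS × PA/(PS + 1). The estimate, the window and the four counts can go straight into the report.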